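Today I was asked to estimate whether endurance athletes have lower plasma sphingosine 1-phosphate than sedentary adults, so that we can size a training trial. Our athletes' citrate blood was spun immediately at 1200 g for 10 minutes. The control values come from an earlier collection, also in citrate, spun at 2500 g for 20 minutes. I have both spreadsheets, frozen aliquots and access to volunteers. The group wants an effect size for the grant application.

A quick subtraction could credit exercise with a difference made by the centrifuge, leaving us with an undersized trial. I might even call the estimate conservative, reasoning that the athletes' gentler spin left more platelets and therefore more S1P. But once platelets are mostly gone, the direction can reverse. Spinning citrate blood at 2000 g or more for 20 minutes can add a little S1P, perhaps from squeezed erythrocytes, although that mechanism is unproven. Laboratories do not all see this pattern, so I need to test it here.

1. I will look for platelet counts from both collections and count fresh plasma made with each original procedure. This matters most, because platelet-rich plasma reads much higher. A 10-minute spin at 1000–2000 g clears platelets well in some labs and poorly in others, and nobody knows why.

2. If both preparations are platelet-poor, I will expect the athletes' protocol to read somewhat lower. Only then can I pencil in a multiplier of 0.9, labelled as a guess.

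3. I will divide each volunteer's fresh draw between the protocols and calculate d = ln(S1P at 1200 g / S1P at 2500 g). My factor is exp(mean(d)), with 95% limits of exp(mean(d) ± t × SD(d)/√n), where n is the number of volunteers.

4. I will confirm that both spreadsheets treat the nominal 10% citrate dilution alike.

5. If aliquots allow, I will measure apolipoprotein M. In healthy people, its Spearman correlation with S1P should be around 0.6. High S1P with weak correlation would suggest platelets or clotting, but a good correlation cannot exclude hard-spin bias.

6. I will multiply the control mean by my measured factor, recompute the group difference and carry the factor's uncertainty into the sample size calculation.

For the trial itself, I will fix one moderate spin and verify it with counts.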